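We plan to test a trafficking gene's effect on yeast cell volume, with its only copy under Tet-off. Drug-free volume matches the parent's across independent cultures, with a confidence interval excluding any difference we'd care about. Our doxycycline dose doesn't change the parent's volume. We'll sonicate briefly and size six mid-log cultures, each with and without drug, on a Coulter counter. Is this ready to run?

Best answer: An engineered reference can conceal an effect if it is already shifted the same way. RNA interference screens suffer from this when the control RNA lowers reporter expression, letting hits that also lower it pass as clean. With promoter replacement, the corresponding danger is an untreated strain that is already partly mutant, which normal growth and transcript cannot exclude.

But that requires a baseline departure in the phenotype being measured. Your strain matches wild type in volume itself, with adequate precision, and the drug alone has no effect on it. The within-strain comparison is therefore adequate for volume. Run it as planned, and report treated over untreated.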